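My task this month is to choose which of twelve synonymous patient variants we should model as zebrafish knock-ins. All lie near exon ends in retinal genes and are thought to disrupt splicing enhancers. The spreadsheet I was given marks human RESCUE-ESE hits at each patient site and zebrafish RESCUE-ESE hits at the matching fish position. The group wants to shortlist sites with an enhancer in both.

I could discard good models this way. The fish list leans towards C-rich, A-poor motifs encoding residues avoided at exon ends, although those ends look mammalian, so a missing hit need not mean a lost enhancer.

Before shortlisting, I will count each list's bases, fit amino acid frequencies against boundary distance (codons 2 to 34), and rank-correlate the slopes with codon overrepresentation in each list. A positive correlation counts against a list. If the human hexamers correlate negatively with the fish slopes, I will rescore both species with them, treating matches as candidates that still need a splicing assay.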